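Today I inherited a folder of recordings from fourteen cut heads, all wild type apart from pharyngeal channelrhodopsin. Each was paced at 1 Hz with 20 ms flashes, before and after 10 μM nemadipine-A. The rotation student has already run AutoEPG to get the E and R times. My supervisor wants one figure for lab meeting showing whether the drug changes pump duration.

Plotting R minus E would take minutes, but it would show only how long the corpus takes to repolarize. I need the terminal bulb's later r spike, because this L-type antagonist can prolong paced wild-type pumps with little sign of it in E-to-R. AutoEPG is unreliable for r, so most of my effort goes into manual scoring.

I'll scramble the filenames, skip five pumps at the start of each train, and make sure E sits roughly 8 ms into the flash, past the photocurrent peak. Then I'll scan from R to the next pump for a small, consistent bump of matching polarity. A narrow window would lose the very delays I care about. Ambiguous cases count as missing, and the legend will give scorable fractions before and after drug.

The figure will show t(r) − t(E) per head, with a two-sided paired test, beside E-to-R and R-to-r. Since labs have had mixed outcomes, I'll also check grinder kymographs, timing onset to full displacement. Even a longer R-to-r would not prove that the drug acts selectively on the bulb.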